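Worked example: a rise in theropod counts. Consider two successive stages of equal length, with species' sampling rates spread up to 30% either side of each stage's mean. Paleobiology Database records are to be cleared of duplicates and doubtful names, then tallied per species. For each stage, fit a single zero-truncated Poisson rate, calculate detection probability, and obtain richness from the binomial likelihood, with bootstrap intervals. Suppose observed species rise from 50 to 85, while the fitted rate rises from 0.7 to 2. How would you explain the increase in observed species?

Start with what each fitted rate implies about the chance of finding a species at least once, which is one minus exp(−rate). A rate of 0.7 gives about 0.50, and a rate of 2 gives about 0.86. Dividing the observed counts by these probabilities gives roughly 99 species in the first stage and 98 in the second. The stages are equally long, so neither had more time to accumulate species.

The assumption I would question is the single rate, since your species differ in how readily they are sampled. Well-sampled species pull the fitted rate upwards, making detection look too good and richness too low. To conceal a real 70% rise, though, that bias would have to be severe and much worse in the second stage. An even spread of 30% either side of the mean gives a coefficient of variation of only about 0.17, and I estimate a richness shortfall of roughly 1–2% in each stage. Even with every species at one extreme or the other, it is only about 4–7%. The biases also run in the same direction, so they largely cancel in the comparison.

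Precision is the larger limit. Most species observed in the first stage will be singletons, so its rate is loosely determined. I would expect a rough 95% interval of 70–150 species there, against about 90–110 in the second stage. Your bootstrap should therefore leave room for a moderate real change in either direction, although the estimates give no positive sign of one.

I would explain the increase as better sampling. Detection rose about 1.7-fold, matching the 1.7-fold rise in observed species. Both stages are consistent with about 100 species, of which half were found in the first and about 86% in the second, so no diversification is needed to account for the counts.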